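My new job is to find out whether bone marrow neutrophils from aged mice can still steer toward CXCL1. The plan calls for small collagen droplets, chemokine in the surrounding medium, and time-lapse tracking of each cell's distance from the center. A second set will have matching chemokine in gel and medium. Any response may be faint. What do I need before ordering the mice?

I need enough cells for two more sets, one without CXCL1 and one with it only in the gel. Human neutrophils drift slightly outward in collagen droplets under uniform attractant, so I should check for that in mouse cells. The drift might be real chemotaxis or a bias that deserves subtracting; its cause remains open. Subtracting it could erase a faint response.

My approach is practical, without proven superiority. The matched set will tell me about speed, and I'll list its drift separately. I'll judge steering against the chemokine-free and gel-only sets, looking for consistent inward movement in the latter.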